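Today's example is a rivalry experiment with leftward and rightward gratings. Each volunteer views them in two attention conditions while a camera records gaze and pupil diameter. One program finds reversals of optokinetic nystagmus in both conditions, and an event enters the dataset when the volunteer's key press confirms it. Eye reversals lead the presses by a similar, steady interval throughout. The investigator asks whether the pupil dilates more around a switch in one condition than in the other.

Most of you would cut out the pupil trace around each event, average within conditions, and compare the averages within people. Let us see whether anything stands in the way.

Nystagmus detectors cause trouble when their counts are used to compare how often people switch. A steady trickle of false alarms, combined with missing a fraction of real events, would make slow switchers look faster and fast switchers look slower. A difference in rates then comes out too small.

But look at what enters this analysis. Every event has been confirmed by the observer, the timing is consistent, and both conditions use the same program. The outcome is dilation per event, and nobody is counting events per minute. A missed switch mainly leaves us one fewer trace to average. So your first idea is right, and there is no rate to correct.

Begin by marking blinks and tracking gaps in the pupil record. Interpolate the short gaps and reject segments with long ones, using the same rules throughout.

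Then extract a fixed window around each confirmed eye reversal, long enough to include a baseline and the slow pupil response. A few seconds on either side is a reasonable start. Handle windows containing a neighboring switch by one rule in both conditions.

Subtract the baseline from each segment, and average the segments for each volunteer in each condition. Take the mean dilation over an interval you chose before looking at the contrast.

Now subtract one condition from the other for each volunteer. Run a paired test on those values, and give the mean difference with its confidence interval. The volunteer is your unit of analysis, however many events each supplied.

Finally, plot both time courses and say how many segments you retained. You can read the result in the ordinary way, as the difference in pupil response around confirmed switches.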